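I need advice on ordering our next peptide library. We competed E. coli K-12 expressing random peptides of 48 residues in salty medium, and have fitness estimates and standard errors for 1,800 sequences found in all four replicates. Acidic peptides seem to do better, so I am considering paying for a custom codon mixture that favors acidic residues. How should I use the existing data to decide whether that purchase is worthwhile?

First establish whether the trend holds across unrelated peptides. Mutation or library construction can turn one acidic winner into hundreds of near-identical sequences, all present in every replicate. That family could drive your regression even if its success has nothing to do with acidity.

1. Count mismatches between all pairs, including constant flanks, or use edit distance if lengths vary.
2. Apply single-linkage clustering over a range of cutoffs, and choose one where membership stays stable.
3. Tabulate family sizes and locate your acidic winners. One family can supply a fifth of a dataset, although how often that happens is uncertain.
4. Refit fitness against acidic content with family as a random effect.
5. Confirm the slope using only each family's most precisely measured member, even when another member is fitter.

If the association survives, a pilot with the custom mixture is reasonable, bearing in mind that it describes only detectable families. If it vanishes, these data do not justify the purchase. Keep your present mixture and retest the winning family separately.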